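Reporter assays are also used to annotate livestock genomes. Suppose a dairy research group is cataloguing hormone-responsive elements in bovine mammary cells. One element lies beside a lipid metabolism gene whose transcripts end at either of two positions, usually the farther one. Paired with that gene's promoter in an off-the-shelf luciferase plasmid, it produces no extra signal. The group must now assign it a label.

Labeling it “inactive” could discard an enhancer that increases mature mRNA through better cleavage. The usual SV40 polyadenylation site works too well to expose such activity. Measure the native promoter with and without the element, once with SV40 and once with only the gene's proximal site, on a fragment of about 100 base pairs. Stimulation seen only with the proximal site points toward processing. Because the mechanism's reach across species is uncertain, look for decreased read-through, then perturb the chromosomal element and quantify both isoforms and total message, with and without hormone.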